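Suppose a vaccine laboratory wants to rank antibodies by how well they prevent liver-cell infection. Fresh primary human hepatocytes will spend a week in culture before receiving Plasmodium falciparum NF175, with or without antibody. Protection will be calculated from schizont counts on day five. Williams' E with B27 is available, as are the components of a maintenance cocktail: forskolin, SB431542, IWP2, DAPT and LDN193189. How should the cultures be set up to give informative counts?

Leave out the full cocktail and supplement serum-free Williams' E and B27 with one compound that raises schizont numbers. This follows from how the data arise.

Protection equals 1 − A/C, where A is the count with antibody and C is the control count. Both depend on how many parasites establish themselves and become visible schizonts. For roughly independent events, a count of N carries a relative sampling error near 1/√N, so sparse wells blur the ranking.

The medium must therefore be chosen for parasite yield. Adding all five compounds seems reasonable, since three help separately, but their benefits cannot be summed. In week-old primary human hepatocytes, the cocktail gives poor P. falciparum schizont numbers and size. IWP2 alone improves size and maturation without clearly raising N. Either SB431542 at 10 µM or DAPT at 5 µM does raise it.

Supply the additive daily from the day after plating. Suspend it for the three-hour inoculation in medium containing 10% heat-inactivated human serum, then restore B27 medium and additive. For this ranking, give antibody and control wells SB431542 alone.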